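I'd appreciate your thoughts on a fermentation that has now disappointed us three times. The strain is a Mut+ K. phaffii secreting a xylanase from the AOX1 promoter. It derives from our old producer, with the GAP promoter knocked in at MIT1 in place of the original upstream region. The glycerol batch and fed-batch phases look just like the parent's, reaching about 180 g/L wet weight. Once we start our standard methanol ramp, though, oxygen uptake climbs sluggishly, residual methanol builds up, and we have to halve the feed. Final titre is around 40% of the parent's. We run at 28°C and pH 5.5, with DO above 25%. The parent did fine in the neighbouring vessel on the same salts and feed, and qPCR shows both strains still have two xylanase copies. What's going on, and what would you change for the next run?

My best bet is that the promoter swap has left you short of Mit1 during induction. Native MIT1 is strongly induced by methanol, whereas GAP activity generally falls on it. Mit1 activates both the methanol utilisation genes and your AOX1 cassette, so a shortfall would explain normal glycerol growth, slow uptake and low titre together. It also lowers dihydroxyacetone synthase (DAS), so formaldehyde can linger and may slow growth further.

I'd consider the causes in this order:

1. One GAP-driven copy supplies too little Mit1 on methanol. Restore the native promoter. If you need GAP, compare one, two and three verified copies, choosing the fewest that match the parent's growth, formaldehyde clearance and titre. Two can restore growth without restoring the normal response to methanol concentration. For extra Mit1 or expression without methanol, you could add GAP-MIT1 elsewhere in the parent, but test that separately.
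2. The clone has an unintended defect, such as a bad junction, a MIT1 mutation or damage at AOX1. Sequence both loci and compare two independent clones. If those behave normally, switch clones.
3. Constitutive Mit1 starts xylanase production on glycerol, stressing the cells before induction. Normal growth makes this less likely, but assay the pre-induction supernatant and shorten the glycerol fed-batch if activity is substantial.

Before booking another vessel, shift both strains from glycerol to 0.5% methanol in flasks. Sample at 0, 2, 4, 6 and 24 hours for MIT1, AOX1 and DAS transcripts and alcohol oxidase activity. If all four lag behind the parent after the shift, that supports the first explanation. Normal or high MIT1 with low oxidase activity points towards a coding defect, poor translation or a problem at AOX1. Follow supernatant formaldehyde with Nash reagent for a few days too. A brief peak is normal, while persistence suggests unbalanced metabolism.

For production, I'd return to the parent while you rebuild. If you must run this strain, taper the glycerol over four to six hours while starting methanol at about 1 mL/L/h. Raise the feed only as oxygen uptake follows, keeping residual methanol around 1 to 3 g/L, since accumulation may be compounding the loss. A sorbitol co-feed of about 1 to 2 g/L/h supplies energy without repressing AOX1. Keep temperature, pH and DO as they are and allow a longer induction, but expect only partial recovery of titre.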